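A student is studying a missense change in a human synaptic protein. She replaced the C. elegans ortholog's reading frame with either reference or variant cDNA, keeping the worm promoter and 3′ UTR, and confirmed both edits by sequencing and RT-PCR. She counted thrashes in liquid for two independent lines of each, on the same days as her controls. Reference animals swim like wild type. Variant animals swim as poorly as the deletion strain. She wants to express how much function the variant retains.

The reference animals swim like wild type, and that determines how to proceed. A strain's thrashing rate reflects the baseline without the gene, plus whatever the inserted copy contributes. That contribution requires both adequate expression and a working protein.

Trouble arises when the construct contributes nothing even with the reference sequence. Human PTEN flanked by the daf-18 promoter and 3′ UTR can look null despite being transcribed, and then calls for a layout with GFP::T2A, the unc-54 3′ UTR and a retained selection cassette. Here, reference rescue shows that the native flanks suffice, so nothing needs rebuilding.

Let N, R and V be the mean rates of the null, reference and variant. Subtracting the baseline gives R−N for the reference contribution and V−N for the variant's. The fraction of rescue retained is therefore (V−N)/(R−N).

Compute this for each assay day and report its mean and uncertainty. Since V is near N, the fraction is near zero. She can report loss of function in this assay, whether through reduced activity or reduced stability.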